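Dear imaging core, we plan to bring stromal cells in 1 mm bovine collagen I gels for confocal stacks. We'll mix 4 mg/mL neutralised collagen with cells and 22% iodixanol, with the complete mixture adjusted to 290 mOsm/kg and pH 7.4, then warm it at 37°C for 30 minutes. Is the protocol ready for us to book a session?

Most people would worry about osmotic shock, but your mixture is isotonic. Our concern is that a structure has to build itself amid a huge quantity of something presumed passive. Sheer abundance can magnify small chemical effects. In DNA delivery to certain fungi, even the choice of supporting sugar can decide success at equal molarity, for reasons still unknown.

Here the presumed passenger is iodixanol, and it hinders collagen fibril formation. You would probably spend your session looking at cells lying under liquid.

Please reorder the steps before booking. Gelation can fail at only 3% iodixanol and returns upon its removal, so omit it from the mix and cell suspension. Once the gel has set, after 30–60 minutes at 37°C, apply isotonic iodixanol medium with two or three exchanges, allowing roughly an hour for equilibration, and image in that medium. This route still needs a pilot, so check that a soaked, cell-free gel lasts a session's length.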